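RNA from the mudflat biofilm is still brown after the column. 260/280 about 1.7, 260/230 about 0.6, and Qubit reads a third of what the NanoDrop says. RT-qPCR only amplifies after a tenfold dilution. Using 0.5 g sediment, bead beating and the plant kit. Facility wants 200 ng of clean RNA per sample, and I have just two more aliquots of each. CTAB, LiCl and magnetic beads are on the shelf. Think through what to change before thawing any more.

This looks like humic carryover, which explains the colour, inflated NanoDrop reading and inhibition. Biofilm polysaccharides and guanidine may contribute. I'll trust the Qubit and try rescuing the existing eluates before thawing anything.

I'll split one between 1.8 volumes of RNase-free beads with two 80% ethanol washes, and 2.5 M LiCl at −20 °C for at least an hour, followed by a cold 20 minute spin at full speed and a 70% ethanol wash. LiCl leaves much of the contamination behind but recovers dilute RNA poorly, so beads are the better bet for low yields. If colour persists, I'll combine them or order an inhibitor removal column.

If rescue fails, I'll test CTAB on spare sediment, or one aliquot at most. That means 0.25 g per tube, bead beaten straight from frozen in 2% CTAB, 2% PVP, 1.4 M NaCl, 100 mM Tris, 20 mM EDTA and fresh 2% mercaptoethanol. Two chloroform extractions, LiCl, DNase and beads follow. The fallback is a soil RNA kit, keeping the last aliquots frozen until something works.

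The deciding test is RT-qPCR on neat and tenfold diluted RNA, which should differ by about 3.3 cycles. I also want a colourless eluate, an intact trace and 300 ng by Qubit to cover QC. Whichever method passes gets used on every sample.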